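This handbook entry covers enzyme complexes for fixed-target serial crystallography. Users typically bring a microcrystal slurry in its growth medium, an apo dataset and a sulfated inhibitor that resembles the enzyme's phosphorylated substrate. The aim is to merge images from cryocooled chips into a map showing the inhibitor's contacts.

Merged density reflects average occupancy, and a charged analogue's potency can fall about a hundredfold within 2.5 pH units. Growth medium may therefore leave sites empty even where substrate binds.

1. Measure IC50 across a broad pH range at constant substrate, because evidence from other enzymes is sparse.
2. Exchange the slurry into concentrated buffer with precipitant at the most inhibitory tolerated pH, so residual medium cannot shift it.
3. Add inhibitor almost to saturation to maximize occupancy.
4. Preserve pH, buffer and inhibitor concentration while cryoprotecting, to prevent washout.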